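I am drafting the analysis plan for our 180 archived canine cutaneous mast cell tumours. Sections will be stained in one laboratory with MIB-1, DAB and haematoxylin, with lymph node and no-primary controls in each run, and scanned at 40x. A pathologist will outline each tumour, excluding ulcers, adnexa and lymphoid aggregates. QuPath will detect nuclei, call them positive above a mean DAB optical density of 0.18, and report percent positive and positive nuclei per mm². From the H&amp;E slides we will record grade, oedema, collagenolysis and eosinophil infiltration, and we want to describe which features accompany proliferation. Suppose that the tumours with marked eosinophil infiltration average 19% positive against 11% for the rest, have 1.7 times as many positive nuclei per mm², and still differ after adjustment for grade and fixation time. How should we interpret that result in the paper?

Eosinophils bring their own peroxidase into the section, and it can deposit DAB without any antibody. Their granules sit tightly around the nucleus, so QuPath could easily record a mean optical density above 0.18 and call the cell positive. Routine blocking and heat retrieval reduce this activity, but may not abolish it. Any residue would generate false positives in proportion to the very feature you are using to group the tumours.

Your no-primary controls would exclude this only if they contain plenty of eosinophils. A clean section of lymph node or of a sparsely infiltrated tumour says little about it. Outlining cannot remove cells scattered among the mast cells, and adjustment for grade and fixation time leaves the problem untouched.

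Some other explanations fit less well. Mature eosinophils do not divide, so if correctly called negative they would enlarge the denominator and lower the percentage. Oedema and collagenolysis could alter counts per area by spreading cells apart, but 19% against 11% is itself a ratio of about 1.7, which suggests similar overall nuclear density in the two groups. Proliferating cells in ulcers, adnexa and lymphoid aggregates are already excluded. However, the agreement between your two measures is not independent confirmation, because both count the same brown objects. Miscalled eosinophils making up roughly a tenth of detected nuclei could account for the whole gap.

A real association remains plausible, since more proliferative mast cells might recruit more eosinophils. I cannot tell from these numbers which is true, but the artefact is credible enough that I would not yet describe the result as greater tumour proliferation.

I would write into the plan that it will be reported as a higher count of DAB-positive detections, with the biological reading conditional on two checks. Run no-primary serial sections from several heavily and lightly infiltrated tumours through identical staining and QuPath settings. Then have the pathologist, unaware of the automated scores, count nuclear staining only in recognisable mast cells in a subset from both groups. If those control sections are clean and the gap persists in mast cells, you can say that eosinophil infiltration accompanies proliferation.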